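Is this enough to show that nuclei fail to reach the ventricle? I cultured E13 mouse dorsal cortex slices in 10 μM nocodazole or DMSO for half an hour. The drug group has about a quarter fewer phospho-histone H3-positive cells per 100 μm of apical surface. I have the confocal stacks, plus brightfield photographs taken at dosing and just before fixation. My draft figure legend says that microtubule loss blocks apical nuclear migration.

**Best answer:** Not yet, because the same cells spread along a longer edge would give you most of that drop. Without microtubules, progenitors become shorter and wider. The wall thins and its apical surface can lengthen about 1.2–1.3-fold, reducing density by around 20%.

Your photographs let you account for this.

1. Trace the curved ventricular edge between identical landmarks in each pair, and divide final length by starting length.
2. Divide the nocodazole ratio by the DMSO ratio to get the expansion factor, s.
3. Multiply each treated density by s, then repeat your comparison, including the uncertainty in s.

If s were 1.25, a density at 75% of control would become about 94%. Only that remaining gap could point to impaired migration. Since nocodazole can also delay mitotic exit, you would need live tracking to quantify failed arrivals.

Show raw density, s and corrected density in the figure. Labs have had mixed results on this expansion, so use your own value and check your stacks for a thinner wall.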